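Fifteen minutes at 80°C is the customary way to stop pepsin digesting the milk protein lactoferrin. It can also remove much of the digest's antibacterial power, possibly by making active fragments clump. Replicates agree closely and reveal nothing, because all have been heated.

In yeast membranes, the proton pump Pma1 loses activity during frozen storage, and may become undetectable if the cells were starved first. Other enzymes still give a signal, so the preparation seems to work. Longer incubation increases that background too.

Measuring more cannot recover what a shared temperature step has taken away.

**Exercise.**

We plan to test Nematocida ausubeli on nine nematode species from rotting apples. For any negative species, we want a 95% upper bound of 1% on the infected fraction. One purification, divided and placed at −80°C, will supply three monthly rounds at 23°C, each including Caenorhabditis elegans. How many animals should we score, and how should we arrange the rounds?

**Solution.** All the replicates inherit one storage treatment. If it removes a sensitive activity, they will repeat the same underestimate with growing precision. The aliquots are like the uniformly heated digests, and the C. elegans infection is like the membrane signal that outlasts the pump. With no infections among n animals, the bound is about 3/n, so 300 would suffice, but only for that inoculum. We could confidently exclude a real host.

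A preparation stored at −80°C can cease to infect a marginal species, and success in a permissive one is no guarantee against this. The evidence is sparse, and the speed of the loss is unknown. Give each round its own purification from live cultures, with larvae timed for that day. Plate the spores unfrozen, at equal doses across all species, with permissive and spore-free controls. Score 100 animals per species per round, recheck negatives at 120 hours, and state the bound for those fresh preparations only.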